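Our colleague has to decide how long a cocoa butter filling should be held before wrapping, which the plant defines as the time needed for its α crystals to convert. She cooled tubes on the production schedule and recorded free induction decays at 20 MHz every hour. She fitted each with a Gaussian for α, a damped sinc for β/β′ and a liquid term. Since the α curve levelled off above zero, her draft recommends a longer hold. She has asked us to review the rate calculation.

The rate calculation must wait, because that plateau may be β/β′ signal. Whatever a lone sinc misses can leak into the Gaussian, so fully converted fat may appear to retain roughly 10–30% α. Fitted α time constants of 8–10 µs would be a warning.

She should repeat the series, appending a CPMG train spanning the liquid decay to 100 µs of free induction decay. She should then solve for amplitudes alone by non-negative least squares.

| Class | Function | Grid |
|---|---|---|
| α | exp[−½(t/T)²] | 11–13 µs, 20 linear |
| β/β′ | exp[−½(Bt)²]·sin(At)/(At) | 0.145–0.190 rad/µs, 40 linear |
| β/β′ | exp(−t/T) | 17–45 µs, 100 logarithmic |
| Semisolid | exp(−t/T) | 50 µs–2 ms, 100 logarithmic |
| Liquid | exp(−t/T) | 2 ms–1.2 s, 100 logarithmic |

B is optimised on well-tempered butter, typically to 0.060–0.067 µs⁻¹, and then held constant. The α amplitudes divided by the total give her new curve.

Even this lightly validated model can leave several percent of false α. She should take the holding time from where replicate curves flatten, and confirm that endpoint by diffraction.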